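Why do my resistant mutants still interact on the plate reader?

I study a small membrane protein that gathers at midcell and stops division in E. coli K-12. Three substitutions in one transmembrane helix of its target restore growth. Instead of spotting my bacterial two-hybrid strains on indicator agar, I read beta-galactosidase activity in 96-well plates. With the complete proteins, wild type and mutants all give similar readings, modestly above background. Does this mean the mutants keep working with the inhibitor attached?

Accepted answer: You cannot tell yet. A full-length pair can keep giving a signal after recruitment in dividing cells has failed. Overexpression or additional contacts might be responsible, and a plate reader removes neither. The evidence for this is narrow, so check your own pair.

Start with microscopy. Replace the native target gene with each allele, leaving no wild-type copy to recruit inhibitor. Express fluorescent inhibitor with a separate division marker, and count the fraction of marked rings containing inhibitor. Diffuse inhibitor despite intact rings means recruitment failed, provided a blot shows intact fusion at comparable levels.

Next, truncate the inhibitor to find a stable piece that still reaches midcell in wild-type cells, even if it no longer blocks division. If one exists, repeat your plate assay with it against every target, beside the complete inhibitor. Confirm any decrease by co-immunoprecipitation.

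Finally, measure cells grown without inhibitor. Normal length, lost localization and weaker segment binding support impaired recruitment. Pursue tolerance or hyperactivation if the inhibitor still arrives or the cells are short.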